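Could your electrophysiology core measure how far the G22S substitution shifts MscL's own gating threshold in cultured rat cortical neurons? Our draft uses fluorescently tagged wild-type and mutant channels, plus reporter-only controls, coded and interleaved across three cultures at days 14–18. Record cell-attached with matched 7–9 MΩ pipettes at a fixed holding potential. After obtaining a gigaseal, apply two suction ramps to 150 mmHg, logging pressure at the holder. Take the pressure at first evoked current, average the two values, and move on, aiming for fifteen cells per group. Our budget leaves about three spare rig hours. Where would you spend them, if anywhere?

Coding, interleaving and three cultures take care of observer bias and culture drift, so I see little to gain from a few more cells of the same kind. Matched pipettes won't give identical patch curvature, but that variation should mostly add scatter to both groups. The reporter-only cells will show how often native channels or failing seals produce current.

What bothers me is the step from pressure at the holder to the channel's own threshold. MscL responds to bilayer tension, and a cell-attached patch remains coupled to a cortical cytoskeleton that bears part of the load and restricts how the membrane deforms. Sharing that support between groups doesn't guarantee that it cancels. If it yields as suction rises, wild type and mutant will be tested under different mechanical conditions, and the first ramp may alter the second. Wild-type MscL also needs tension approaching what ruptures a membrane. Supported patches may therefore barely activate it by 150 mmHg, leaving only the easiest patches, or small ambiguous currents, to define its mean. The draft could give a reproducible pressure difference that misstates the shift in the channel itself.

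Imaging patch curvature would help convert pressure to tension, but it is difficult with tips this fine and wouldn't separate the bilayer's share from the cortex's. An actin-disrupting drug would need its own controls. Excision removes much of the cytoskeletal support using the same pipettes and pressure line, although some patches will be lost. Three hours might yield four or five per construct, enough to expose a large discrepancy, though not a subtle one.

I would spend the hours on excised inside-out patches of wild type and G22S, still coded and interleaved, at matched transmembrane voltage. In both configurations, I would score threshold at the first opening of MscL-sized conductance, recording patches that never open as exceeding the highest pressure reached. If the mutant-to-wild-type ratios agree, the larger cell-attached set supports an approximate relative shift. If they differ, I would base a provisional estimate on the excised patches and report the cell-attached values as apparent thresholds in neurons.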